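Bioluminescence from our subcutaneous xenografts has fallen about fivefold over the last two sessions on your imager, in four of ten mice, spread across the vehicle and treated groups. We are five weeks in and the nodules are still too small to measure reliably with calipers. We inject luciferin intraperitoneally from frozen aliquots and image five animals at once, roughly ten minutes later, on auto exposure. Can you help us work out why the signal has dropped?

The likeliest cause is uneven luciferin delivery or timing, since a treatment effect wouldn't explain the vehicle mice. The quickest test is to reimage the four, plus one unaffected mouse, with freshly made luciferin at 150 mg/kg given subcutaneously, away from the tumour. Take images every two to three minutes for about 40 minutes, and compare each peak with that mouse's earlier readings.

- Recovery at around ten minutes suggests missed injections. Intraperitoneal doses sometimes enter gut or fat, although the same four mice failing twice would be unusual. Subcutaneous dosing is more consistent, but needs a new baseline for all ten. If the four shared an aliquot, replace that batch and keep single-use aliquots dark.
- A normal but late peak means ten minutes is too early. Kinetics shift as tumours establish, so time each injection and use the peak from a sequence.
- If the low mice shared a run or edge positions, check for cooling, shadowing and tumours facing away from the camera. Keep the stage at 37°C, position them consistently and clip any regrown fur.
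- A signal that stays low suggests a real change in the graft, and becomes my leading suspect if the same four fell progressively. Failed engraftment or immune rejection is plausible with nodules this small at five weeks. Poor perfusion or loss of luciferase expression is more likely if they keep growing.

Before reimaging, check that the existing data are expressed as total flux in photons per second, using matching regions with background subtracted. Auto exposure changes the acquisition settings, so raw counts aren't comparable between images, and one bright mouse can make its neighbours appear to fade.

If the signal doesn't recover, follow the nodules by palpation or ultrasound for another two weeks, then use histology with a human-specific marker and luciferase staining to separate graft loss from reporter loss. For poor take, implanting in Matrigel or using NSG hosts often helps the next cohort.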